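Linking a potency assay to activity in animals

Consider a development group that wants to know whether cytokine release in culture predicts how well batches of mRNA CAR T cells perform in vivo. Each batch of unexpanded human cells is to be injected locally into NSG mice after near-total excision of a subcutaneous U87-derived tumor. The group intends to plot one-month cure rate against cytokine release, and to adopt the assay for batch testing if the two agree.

Such a plot is informative only if the animal score reflects CAR activity. Here it largely does not, because unexpanded donor T cells eradicate most or all of these remnants without any CAR. Strong and weak batches would crowd together near complete cure, and a useful assay might be discarded for failing to correlate.

The animal measurement must therefore be repaired first. Each batch needs mock and irrelevant-CAR counterparts from its own donor. All are activated and expanded for about five days, with mRNA introduced one day before injection. Expansion alone is insufficient, as controls go on to clear about half of tumors. The starting schedule is a dose at surgery and a second five days later, with repeated imaging on days 2–8, ahead of the control regressions that begin near day 8.

For each batch, subtract mean log bioluminescence in its mock group from that in its CAR group on matching days. Record later burden too, since a different CAR need not share this early window. Evaluate the cytokine assay, run on the same expanded batches, against these mock-adjusted differences.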